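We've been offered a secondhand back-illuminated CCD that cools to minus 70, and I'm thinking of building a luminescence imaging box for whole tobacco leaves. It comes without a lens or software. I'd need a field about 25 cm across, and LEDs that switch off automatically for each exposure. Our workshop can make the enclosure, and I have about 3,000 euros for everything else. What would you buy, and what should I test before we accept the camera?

I'd buy a fast manual 25 mm lens, f/0.95 to f/1.4, for roughly 500 to 1,000 euros. With a typical 13 mm square sensor, that covers 25 cm from about half a metre. Check the sensor size and mount first, since that chip needs a 19 mm image circle.

Allow 400 euros for red and blue LEDs with drivers, 100 for an Arduino and relay, 500 for a computer and 300 for baffled ventilation and adapters, keeping the rest in reserve. Avoid white LEDs, whose phosphor glows after switching off. Micro-Manager is free and can run both camera and lights. Start with two minutes of darkness for chlorophyll afterglow to fade, then a 5 to 15 minute exposure with 2 × 2 binning.

Before accepting, get the camera running from your own computer, because a missing interface card or proprietary driver could swallow the budget. Check that it holds minus 70 overnight, whether that needs cooling water, and that any shutter works. Frost on the sensor suggests a failed seal, and I'd walk away. Take bias frames and capped 20 minute darks, and compare read noise and dark current with the datasheet. Scattered hot pixels and cosmic ray hits are normal.

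Finally, borrow a lens and image a luciferin-treated reporter leaf before the workshop fixes the camera height.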